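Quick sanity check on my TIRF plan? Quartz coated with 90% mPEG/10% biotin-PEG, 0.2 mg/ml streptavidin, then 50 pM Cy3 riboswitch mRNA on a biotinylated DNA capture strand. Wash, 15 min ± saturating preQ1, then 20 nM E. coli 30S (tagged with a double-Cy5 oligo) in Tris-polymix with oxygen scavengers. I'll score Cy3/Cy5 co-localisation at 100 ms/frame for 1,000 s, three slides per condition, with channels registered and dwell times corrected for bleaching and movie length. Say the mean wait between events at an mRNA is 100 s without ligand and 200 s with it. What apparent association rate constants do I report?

The number comes from following a 30S subunit from solution to a scored spot, so the first question is whether 20 nM remains available. Even if all the 50 pM mRNA in one chamber volume were captured, it could bind only about 0.25% of the subunits, and PEG limits loss to the walls. Some subunits will be inactive or lack their oligo. If roughly 70% were both active and labelled, the constant per competent subunit would be about 1.4 times higher. That factor is shared by both conditions and is part of what "apparent" means.

A labelled subunit could next land on the coating or capture strand and be scored as bound to mRNA. To explain the difference alone, such sticking would have to change by 0.005 events per second per spot in response to preQ1, for which there is no good mechanism. A constant background would instead slightly compress the ratio. On well-passivated PEG, with events restricted to registered Cy3 spots, it should be small, and blank positions and a capture-strand-only surface can quantify it.

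The ligand must also survive the last solution exchange. If the 30S mixture lacked preQ1, bound ligand could escape during the 1,000 s movie, so the saturating condition should include it in the imaging buffer. Beyond that step, 100 ms frames easily resolve these waits, and bleaching and movie length are already accounted for.

The ordinary pseudo-first-order calculation therefore applies, with the apparent constant equal to 1/(mean unbound wait × 30S concentration). Without ligand, 0.01 s⁻¹ divided by 20 nM gives 5 × 10⁵ M⁻¹ s⁻¹. With preQ1, 0.005 s⁻¹ divided by 20 nM gives 2.5 × 10⁵ M⁻¹ s⁻¹. These are the values to report, based on nominal 30S concentration, and they show that preQ1 halves the apparent association rate.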